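Enzyme digestion is meant to tell a chemist which sugars a chain contains. Add fucosidase to the digest, watch a peak disappear, and you infer fucose. Yet with fucosidase from bovine kidney, chains with no fucose can disappear too, probably because a trace of another enzyme strips off a protective sugar overnight.

Now take fluorescent gold clusters, which are grown inside the protein albumin. Defatted albumin gives slightly dimmer clusters than ordinary albumin of equal purity. Fatty acids riding on the protein brighten them, probably by making their surroundings stiffer or less polar. In each case you order a protein by name, and the result depends partly on what comes with it.

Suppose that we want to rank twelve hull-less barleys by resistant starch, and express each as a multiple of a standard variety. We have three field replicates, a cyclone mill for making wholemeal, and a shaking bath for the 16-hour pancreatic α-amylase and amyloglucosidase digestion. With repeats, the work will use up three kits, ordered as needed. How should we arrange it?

Notice that we would be treating successive batches of a tissue extract as one reagent. Their unlisted properties needn't match, and samples inherit the quirks of whichever batch they meet. Our amylase stands where the fucosidase and albumin stood. A barley that met a less effective lot would leave more starch undigested, and we might crown the wrong variety.

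In wheat wholemeal, swapping just the α-amylase lot can double measured resistant starch, with hardly any change in kit controls or purified starch. The shift is unequal across flours, so even ratios from a single run can depend on the lot. For barley this is only a suspicion. And since nobody has identified the responsible ingredient, we can't add it back as we could a fatty acid.

So first test several contrasting barleys with two lots over several runs, holding the other reagents constant. If the lots are interchangeable, values and ratios should agree. Reserve one lot for the whole survey, carry reference wholemeals through every run, and confirm with the second lot any fold difference that you mean to publish.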